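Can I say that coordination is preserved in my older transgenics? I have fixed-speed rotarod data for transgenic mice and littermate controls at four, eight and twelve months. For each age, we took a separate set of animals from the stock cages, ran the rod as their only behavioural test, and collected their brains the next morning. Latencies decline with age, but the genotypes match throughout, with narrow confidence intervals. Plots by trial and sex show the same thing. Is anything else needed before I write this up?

An age series like this comes either from retesting one set of mice or from using fresh mice at each age. With retesting, later latencies mix coordination with skill picked up in earlier sessions. Impaired animals can sometimes catch up that way, even when both genotypes get identical practice, and you would want to check a null with untested littermates or an unfamiliar motor task.

You used a separate set at each age, and the rod was their only test. Your twelve-month-old mice were as new to it as your four-month-old mice, so there was no earlier training to hide anything.

Go ahead with the ordinary analysis. Use genotype, age and sex as between-animal factors, include the genotype-by-age interaction, and account for repeated trials within each mouse. Report the genotype difference and its interval at each age.

Given what you describe, you can write: "Independent, rotarod-naive cohorts showed no detectable genotype difference at four, eight or twelve months, supporting preserved coordination on this task." You need no additional cohort or qualification about practice.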